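A quick look at a super-resolution image can assign a protein to caveolae, small pits in the cell membrane, when it really sits on the rim of a clathrin-coated pit next door. The two structures lie so close together that their signals overlap.

Heart mapping has a similar trap. Voltage dye over a mouse's thin right ventricle can show a second, slower rise, probably light from the septum underneath. Credited to the ventricle, it mimics delayed conduction. Each method attributes to one structure something that may only be nearby.

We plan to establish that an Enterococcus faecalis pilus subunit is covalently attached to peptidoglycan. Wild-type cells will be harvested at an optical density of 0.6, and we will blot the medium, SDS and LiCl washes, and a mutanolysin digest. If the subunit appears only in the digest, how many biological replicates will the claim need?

The digest reports everything freed with the wall, and a readout that pools a structure with its neighbours inflates its membership. Peptidoglycan corresponds to the caveola or ventricle, and tightly held or trapped protein to the signal next door. Replicates would faithfully repeat any overcall. Here there is no neighbouring structure to label, so the control must remove the means of making the bond.

Even without sortases, an enterococcal subunit can stay out of the medium, resist both washes and emerge with mutanolysin. That pattern establishes only tight association. Spend the replicates on this design:

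1. Include a strain lacking all sortases, or a sorting-motif mutant.
2. Collect the medium, and treat separate aliquots with 0.5% SDS (25 °C, 90 minutes), 1 M LiCl (42 °C, one hour), buffer, and mutanolysin in 0.5 M sucrose with protease inhibitors.
3. Load equal cell equivalents. Report sortase- or motif-dependent anchoring if the mutant's protein shifts into medium or washes.
4. If the strains match, seek the peptidoglycan-linked peptide by mass spectrometry before claiming a bond.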